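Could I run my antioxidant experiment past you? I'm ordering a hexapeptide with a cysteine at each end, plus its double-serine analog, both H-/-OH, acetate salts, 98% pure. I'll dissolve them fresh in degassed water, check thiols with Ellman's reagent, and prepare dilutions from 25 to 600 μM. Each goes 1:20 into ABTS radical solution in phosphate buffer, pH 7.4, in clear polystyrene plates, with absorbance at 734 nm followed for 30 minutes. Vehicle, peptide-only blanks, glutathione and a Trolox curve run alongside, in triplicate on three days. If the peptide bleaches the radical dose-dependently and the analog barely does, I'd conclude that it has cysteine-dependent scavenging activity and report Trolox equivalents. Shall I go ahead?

Let's put the peptide and radical on the same scale. After the 1:20 dilution we have 1.25 to 30 μM peptide, or 2.5 to 60 μM thiol. A typical starting absorbance of 0.7 corresponds to roughly 50 to 90 μM radical, depending on path length. Each thiol removes one radical on its way to disulfide, and possibly a few if oxidation continues. The highest doses may therefore bleach the well completely, but the 24-fold range should leave the lower doses with radical to spare. Any plateau will be obvious, and the usual fit to the linear region handles it.

Could air consume the thiols first? The two cysteines can close into a disulfide ring, but without much metal contamination that generally takes hours at pH 7.4, while most reaction with ABTS takes seconds to minutes. Fresh, degassed stocks limit the loss, and Ellman's reagent will reveal any shortfall from oxidation or from acetate and water in the weighed powder. Following the full 30 minutes also captures slower bleaching after Trolox has finished.

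We should also ask whether anything else could change the signal. Micromolar acetate cannot appreciably shift a millimolar phosphate buffer. The peptide should not absorb at 734 nm, and your blanks would expose turbidity. The free amino terminus and any reactive internal residues, such as tyrosine or tryptophan, are shared with the serine analog, so a nearly inactive analog points to the cysteines. Glutathione then shows whether the activity is ordinary for a thiol, given that it has one to your peptide's two.

I would go ahead as planned, and I am fairly confident that the risk of a misleading result is low. The pattern you describe would support cysteine-dependent ABTS scavenging, with Trolox equivalents that apply to this pH and reaction time.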